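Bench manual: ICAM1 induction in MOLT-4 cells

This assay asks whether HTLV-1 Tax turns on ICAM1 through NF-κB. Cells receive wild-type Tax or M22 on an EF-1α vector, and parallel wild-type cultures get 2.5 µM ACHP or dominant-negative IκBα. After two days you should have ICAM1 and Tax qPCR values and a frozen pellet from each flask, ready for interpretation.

These are T cells, where Tax's own stability can depend on NF-κB. All three perturbations may thus lower ICAM1 by depleting Tax, regardless of promoter or unchanged mRNA.

1. Quantify Tax protein in every pellet, because other groups' findings conflict and yours need checking.
2. If it has dropped, titrate wild-type plasmid down in untreated cells, with total DNA fixed, to learn what reduced Tax alone does.
3. Compare ICAM1 at matching Tax protein. Credit NF-κB only where induction falls well short of a clearly induced match, since depletion cannot explain that gap.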